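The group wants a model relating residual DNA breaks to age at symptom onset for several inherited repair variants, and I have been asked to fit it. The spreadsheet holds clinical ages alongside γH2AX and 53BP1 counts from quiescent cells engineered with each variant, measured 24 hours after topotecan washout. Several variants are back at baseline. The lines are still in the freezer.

My predictor needs checking before I fit anything. A variant can shed both markers while retaining breaks, because they report the same signaling pathway. A severe allele could thus enter my model as mild. I will request neutral comets on every line and its controls, especially those at baseline, with parallel foci and three independent repeats. The predictor will be treated minus vehicle mean tail moment at 24 hours, using a dose that gives measurable, unsaturated tails. Rescaling the spreadsheet cannot substitute, since any undercount may differ by genotype.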